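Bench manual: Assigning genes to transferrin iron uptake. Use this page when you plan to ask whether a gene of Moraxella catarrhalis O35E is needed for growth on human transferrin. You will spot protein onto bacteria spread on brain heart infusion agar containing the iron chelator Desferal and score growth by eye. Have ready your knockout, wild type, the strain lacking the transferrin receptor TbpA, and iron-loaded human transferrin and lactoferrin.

1. Pour plates containing 10, 20, 30, 40 and 50 µg/ml Desferal. A clear background is not enough to choose among them. At 20, O35E makes no lawn on this agar, but its TbpA mutant feeds on transferrin like wild type. For a quick check of an existing recipe, pour just that concentration.

2. Spread wild type and the TbpA mutant on separate plates, using 100 µl of log-phase culture at OD600 0.05. The mutant reveals any growth that bypasses the receptor. Omit iron starvation beforehand, as it weakens wild-type growth.

3. Spot 5 µl of 50 mg/ml transferrin, purified by size-exclusion chromatography, and add a neighboring buffer spot to exclude feeding by the buffer. Incubate overnight at 37°C under 5% CO2.

4. Accept a concentration only when wild type grows on the protein and everything else is blank. This step matters most, because it ties growth to the receptor. In O35E, 30–50 µg/ml gives full wild-type growth and no visible mutant growth. Raise Desferal if the mutant or background grows, and lower it if wild type fails.

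5. If no concentration qualifies, try reducing the protein or changing the preparation. Neither is a guaranteed remedy, so make no claim of receptor dependence until the controls separate.

6. Test your knockout at the lowest and highest accepted concentrations. Strong chelation can exaggerate a defect: O35E lacking only the iron transporter CopB grows weakly at 30 but looks like the receptor mutant at 40–50. Weak growth where the TbpA mutant fails suggests that your gene is accessory.

7. Test the knockout on lactoferrin as well. A defect on both proteins suggests a shared function rather than a specific receptor.

8. Repeat the control series whenever the isolate, medium, chelator, protein lot, dose or format changes, since the range was not set under those conditions. Score genes only on plates that pass step 4.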